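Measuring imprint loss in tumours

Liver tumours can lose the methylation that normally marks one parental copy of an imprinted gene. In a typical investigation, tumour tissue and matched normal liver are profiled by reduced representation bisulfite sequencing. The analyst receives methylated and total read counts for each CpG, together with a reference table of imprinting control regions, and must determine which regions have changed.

Reference intervals sometimes divide or clip an imprinted region, so scoring only their contents can omit most of its sequenced CpGs. Begin by plotting each locus with its gaps and 1–2 kb flanks. Merge or lengthen intervals through adjoining CpGs that are reproducibly half methylated in normal tissue and strongly demethylated in affected tumours, going no further than the pattern and coverage allow. Then average all adequately covered sites, using the same set throughout. Because tumours also lose methylation elsewhere, and this practice has limited validation, confirm important revisions with allele-specific data.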